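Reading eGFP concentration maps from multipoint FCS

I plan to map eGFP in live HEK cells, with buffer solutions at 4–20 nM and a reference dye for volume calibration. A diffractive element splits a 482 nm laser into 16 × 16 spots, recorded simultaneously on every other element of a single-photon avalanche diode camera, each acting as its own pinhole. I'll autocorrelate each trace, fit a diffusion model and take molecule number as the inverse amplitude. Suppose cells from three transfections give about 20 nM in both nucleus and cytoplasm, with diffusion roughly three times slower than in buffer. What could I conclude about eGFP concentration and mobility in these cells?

At 20 nM, a focal volume of roughly 0.3–0.5 fL holds about four to six molecules, giving an easily measured amplitude near 0.2. However, inverse amplitude counts molecules only if nearly all detected light comes from that spot. Uncorrelated background inflates the number by (1 + B/S)², where B is background and S is signal. Background equal to signal gives a fourfold error.

Your array makes that plausible. The spots are presumably a few micrometres apart, so their light cones overlap within a few micrometres of focus, and each detector element collects haze excited by its neighbours. As a rough estimate, if a pinhole covers 1–2% of the area per spot, haze rivals the focal signal after a few tens of micrometres of fluorescent depth. A buffer drop supplies that depth, whereas a cell supplies only about 5–10 μm. Because haze scales with concentration, your 4–20 nM series could be linear and still have the wrong slope for cells. Dark counts and autofluorescence add further background at such low expression. Raw inverse amplitudes would overestimate concentration, while correcting them against deep solutions could underestimate it, possibly severalfold.

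Timing is less troubling. eGFP takes roughly 0.2 ms to cross a spot in buffer and 0.6 ms in cells, which frames of 10–20 μs would resolve. Steady background lowers the amplitude without much changing the decay time.

You can therefore conclude that eGFP diffuses about three times more slowly in cells, at roughly 30 μm²/s, as expected for a freely mobile protein. Similar nuclear and cytoplasmic levels are plausible, although their differing thickness affects the comparison. The 20 nM is only an apparent concentration. Before quoting it as absolute, subtract dark and untransfected-cell backgrounds in the amplitude correction, calibrate with eGFP in a layer of cell-like thickness, and compare the same cells using single-spot FCS.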